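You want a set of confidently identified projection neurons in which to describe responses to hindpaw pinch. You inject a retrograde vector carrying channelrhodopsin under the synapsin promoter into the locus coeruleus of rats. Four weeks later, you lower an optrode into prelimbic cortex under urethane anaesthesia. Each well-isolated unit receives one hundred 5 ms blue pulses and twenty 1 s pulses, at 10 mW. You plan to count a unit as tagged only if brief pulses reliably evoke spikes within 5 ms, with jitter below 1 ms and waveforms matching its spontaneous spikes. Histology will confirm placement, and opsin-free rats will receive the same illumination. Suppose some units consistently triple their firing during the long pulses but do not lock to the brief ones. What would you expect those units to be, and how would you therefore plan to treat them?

A full second of light at 10 mW can warm cortex and alter firing, but a consistent tripling would be a large thermal effect, and the opsin-free rats will reveal it, along with any visual response. If they show nothing comparable, these units are being driven either by their own channelrhodopsin or through synapses from cells that have it.

Does failure to lock distinguish the two? A spike within 5 ms requires enough photocurrent to carry a cell to threshold almost at once. Here the opsin comes from vector taken up by terminals in a small, distant nucleus, so some cells may have few copies and modest expression at four weeks. Urethane also leaves cortical neurons hyperpolarized for much of the time, and light weakens quickly with distance from the fibre. A small current could fail during a pulse shorter than the membrane time constant, yet raise firing substantially when it adds to ongoing input for a second. A real projection neuron could behave exactly as these units do.

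Synaptic excitation could produce the same pattern. However, prelimbic cells projecting to the locus coeruleus are a sparse population, individual connections between pyramidal cells are mostly weak, and their activity also recruits inhibition. That makes a reliable tripling in unlabelled pyramidal neighbours less likely, although interneurons receiving facilitating synapses could well respond this way. I lean towards many of these units being weakly driven projection neurons, but I cannot say which ones.

That uncertainty matters in both directions. Admitting them could attribute an interneuron's pinch response to the projection. Calling them non-projecting could put real projection neurons into a comparison group and blur any difference. Leaving them aside costs numbers and may favour strongly expressing or excitable cells, but my aim is secure identification, and I can accept an incomplete sample.

I would keep the tagging criteria unchanged and report these units separately as unconfirmed, possible projection neurons, counting them neither as tagged nor as non-projecting.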